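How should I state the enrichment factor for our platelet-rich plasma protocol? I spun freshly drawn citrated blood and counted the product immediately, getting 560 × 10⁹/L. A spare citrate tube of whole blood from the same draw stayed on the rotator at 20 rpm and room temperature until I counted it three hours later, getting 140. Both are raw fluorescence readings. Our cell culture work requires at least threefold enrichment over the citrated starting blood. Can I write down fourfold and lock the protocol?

Don't lock it yet, because your denominator is probably much too low. Platelets in citrate stick together during even mild rotation, and the analyzer stops counting them individually. Three hours of that typically removes about 30%, whereas leaving the tube still costs about half as much. Your product was counted fresh, so the errors do not cancel.

Work back with starting count = measured count / (1 − loss). That gives 140 / 0.70 = 200, and an enrichment of 560 / 200, or about 2.8. The familiar 10–20% citrate allowance would give 3.2–3.6 and still let the protocol pass. Skip the 1.1 dilution factor, since both readings share it.

Treat 2.8 as a warning that you may be under target. The allowance varies considerably among donors and has not been established for every setup, so it cannot decide a close call. Record both raw readings and the handling, then repeat the preparation, counting the whole blood immediately after the draw and the product as soon as it is ready. Base your decision on that ratio.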